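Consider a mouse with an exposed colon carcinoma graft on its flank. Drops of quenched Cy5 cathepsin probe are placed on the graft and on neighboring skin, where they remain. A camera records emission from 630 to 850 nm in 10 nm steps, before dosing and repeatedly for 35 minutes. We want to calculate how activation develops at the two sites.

Each pixel contains activated molecules and imperfectly quenched intact ones, with spectra A and U. Their light adds to that of tissue, T, and stage, S:

I(λ,t) = a(t)A(λ) + u(t)U(λ) + b(t)T(λ) + s(t)S(λ).

Suppose we omit U. Because it resembles A more than either background, the fit returns approximately a + ku, where k is a positive overlap factor. Subtracting the first frame after dosing leaves an error of k[u(t) − u(0)]. Pooling makes this positive, whereas drainage and consumption make it negative.

We must therefore estimate u at every time, which is possible if U and A differ in shape. Measure U where a is negligible, on freshly dosed skin. Measure A where it dominates, on the graft at peak activation. Both include autofluorescence, so subtract it. The undosed cube provides T and S.

Now solve by nonnegative least squares, sum a over each site, subtract its undosed value and divide by area.

A shift is not established for every probe, so check that it exceeds replicate variation. As U approaches A, their weights become inseparable, leaving one dye spectrum with baseline subtraction. Either way, verify enzyme dependence with an inhibitor.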